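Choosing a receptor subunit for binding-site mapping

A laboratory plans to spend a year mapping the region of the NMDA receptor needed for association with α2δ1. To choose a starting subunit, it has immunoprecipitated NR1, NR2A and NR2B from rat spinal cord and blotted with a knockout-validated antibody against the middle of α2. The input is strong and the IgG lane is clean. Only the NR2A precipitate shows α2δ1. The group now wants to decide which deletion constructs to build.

Before building anything, score all three precipitates with antibodies to the α2 N terminus and to δ1. An internal antibody can recognize α2δ1 in lysate and with one partner while missing the pool bound to another. Input and knockout controls cannot reveal this, so the group could spend its year explaining a selectivity that does not exist. The blank NR1 lane is already suspect, because assembled receptors contain NR1.

1. Repeat the precipitations, reserving some washed beads. Divide each reduced eluate among N-terminal, δ1 and internal antibody blots, each with input and control IgG precipitate. Confirm bait capture.
2. Use gradient gels and 0.2 µm PVDF to retain both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. Choose secondary antibodies that avoid comigrating IgG chains.
3. Heat the reserved beads for 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and incubate with PNGase F for 18 hours at 37°C beside a mock digest. Probe with both α2 antibodies. Authentic α2 should shift to about 100 kDa.
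4. Image whole lanes, recording separately any band near 75 kDa, which may be degraded α2.
5. Call a subunit associated when N-terminal and δ1 signals reproducibly exceed IgG, whatever the internal antibody shows. Report no detectable association only when all probes are negative despite good capture.
6. Divide each unsaturated internal signal by its N-terminal signal. Ratios that differ between subunits suggest unequal recognition. Reload to match N-terminal signals to exclude a simple sensitivity difference.

Evidence for this problem is limited, and masking by sugars is a hypothesis. Only recovery of the missing signal after digestion would support it, so digestion cannot replace the extra antibodies.

If all three subunits score positive, these blots give no reason to confine the deletions to NR2A.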